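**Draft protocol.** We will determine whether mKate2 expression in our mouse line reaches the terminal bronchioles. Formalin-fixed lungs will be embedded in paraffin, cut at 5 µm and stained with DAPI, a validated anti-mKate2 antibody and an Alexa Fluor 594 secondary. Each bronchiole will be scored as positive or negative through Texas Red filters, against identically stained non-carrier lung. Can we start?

**Comments.** The stain shares a channel with a label that went through processing, and such labels often prove hardier than expected. Even collagenase leaves collagen IV readily detectable by mass spectrometry, probably because the protein's ends resist digestion. Native mKate2 can likewise persist in dewaxed sections, where it should inflate the area assigned to another target stained with Alexa Fluor 594.

Your target, though, is mKate2 itself, and you ask only where it occurs. Light from the protein and light from its antibody identify the same cells, so either gives a true positive. Start as drafted.

1. Stain carrier and non-carrier sections together.
2. Image both at the same exposure.
3. Score a bronchiole as positive when its cells clearly exceed the non-carrier background.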